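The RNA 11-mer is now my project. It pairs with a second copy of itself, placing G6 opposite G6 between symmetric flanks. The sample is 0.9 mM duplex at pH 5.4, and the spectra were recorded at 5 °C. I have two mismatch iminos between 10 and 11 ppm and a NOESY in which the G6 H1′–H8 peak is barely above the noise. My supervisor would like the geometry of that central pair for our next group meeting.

Two iminos from one sequence position deserve some thought. They would make sense if the guanines took turns being syn and anti, with both strands contributing to each signal. That would also explain the feeble NOE. Syn ordinarily beats anti about tenfold, but exchange can broaden that advantage away. Restraining G6 to anti would be unjustified.

My opening model is therefore an exchanging Hoogsteen pair. I'll connect the anti imino to the syn O6 and the anti amino to the syn N7. The leftover imino points into solvent, plausibly visible at this temperature and pH. Carbonyl bonding explains why the other is upfield despite being paired.

Tomorrow I'll search for aromatic and NOESY broadening and additional iminos at positions 5 and 7. No broadened peak gets a distance.

The essential job is trapping one orientation with N1-methylguanosine, which tolerates syn but cannot serve as the imino donor. There is a catch: modifying my self-pairing strand would methylate both partners. I'll redesign the ends to give two distinct strands, preserve the central flanks, and modify just one. I need the matching unmodified duplex too, and it must reproduce my present mismatch signals. I could also favor syn with 8-bromoguanosine.

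Then comes an aromatic HSQC. I expect the modified residue's C8 some 4 ppm downfield of anti guanines in the helix, backed by an H1′–H8 NOE close to cytosine H5–H6 in strength. Its C1′ need not shift.

Before believing that, I'll superimpose the imino spectra. The syn line should be gone, with the anti line and all others essentially undisturbed. General rearrangement would warn that I had manufactured a different structure.

Finally, each orientation gets its own calculation. The syn nucleotide may take trans α and γ torsions while remaining C3′-endo, and I won't compress C1′–C1′ to the purine–pyrimidine Hoogsteen value.

At the meeting I'll label this a working model, since few duplexes have been tested by trapping and ours isn't yet among them.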